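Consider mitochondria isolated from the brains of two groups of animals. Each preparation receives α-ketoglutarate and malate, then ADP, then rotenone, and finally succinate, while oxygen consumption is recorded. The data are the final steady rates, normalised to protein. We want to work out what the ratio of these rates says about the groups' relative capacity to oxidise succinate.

The α-ketoglutarate remains in the chamber after rotenone, and so does active aspartate aminotransferase, which catalyses:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Near equilibrium, with constant K:

[oxaloacetate] = [α-ketoglutarate][aspartate] / (K[glutamate])

Abundant α-ketoglutarate and scarce glutamate therefore favour oxaloacetate, which inhibits complex II.

Write the observed rate as R = C(1 − s), where C is the rate with glutamate and s is the fraction suppressed. For groups A and B:

R_A / R_B = (C_A / C_B) × (1 − s_A) / (1 − s_B)

The observed ratio equals the desired one only if suppression is equal. In brain, s can be roughly 0.4 or more and can differ between groups. Matching rates thus cannot establish matching capacity, and no fixed factor repairs them.

It follows that C must be measured directly. Start with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, and compare those plateaus. The mechanism is inferred and the evidence limited, so run both backgrounds on each preparation and obtain s = 1 − R/C.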